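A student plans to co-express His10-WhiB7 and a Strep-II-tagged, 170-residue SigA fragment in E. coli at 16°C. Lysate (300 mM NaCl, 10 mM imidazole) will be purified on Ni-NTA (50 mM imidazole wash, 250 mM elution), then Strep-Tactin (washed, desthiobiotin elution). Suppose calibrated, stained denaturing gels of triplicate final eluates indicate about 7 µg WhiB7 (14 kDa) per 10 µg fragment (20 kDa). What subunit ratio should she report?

We need to count molecules, so let's divide each mass by its molecular weight. For WhiB7, 7 µg at 14 kDa is 0.5 nmol. For the SigA fragment, 10 µg at 20 kDa is also 0.5 nmol.

Could some fragment be there simply because it sticks to nickel resin? It would have to survive 300 mM salt and a 50 mM imidazole wash, and Strep-Tactin would then retain it. However, to disguise a complex of two WhiB7 per fragment as 1:1, free fragment would have to make up half of all the fragment recovered. That is unlikely for a small protein without a His tag after this wash. Free WhiB7, meanwhile, is removed on the second column, so the two steps select for material carrying both tags.

Next we ask whether staining errors cancel. The bands share a lane, so loading errors do, but dye binding per microgram need not. WhiB7 is basic and may stain differently from the fragment or a standard such as albumin. A relative bias of roughly 20 to 30% is plausible with a generic standard, whereas mistaking 2:1 or 1:2 for 1:1 requires a twofold error. This limits our precision without changing the likeliest whole-number ratio.

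She should report an approximately 1:1 molar ratio of WhiB7 to SigA fragment in the co-purified complex. That describes its composition, and distinguishing a heterodimer from a 2:2 assembly would require a native mass measurement.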